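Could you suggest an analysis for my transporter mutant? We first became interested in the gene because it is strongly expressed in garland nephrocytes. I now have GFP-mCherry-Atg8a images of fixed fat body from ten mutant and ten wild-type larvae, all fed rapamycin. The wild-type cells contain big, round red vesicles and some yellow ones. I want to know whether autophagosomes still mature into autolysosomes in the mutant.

Count yellow and red-only puncta with fixed thresholds, then compare red-only / total puncta between genotypes, using one value per larva. A smaller fraction, with yellow vesicles accumulating, suggests impaired maturation.

Counting can fail in garland cells, where apparently rapid reporter breakdown makes falling whole-cell GFP the better sign of autophagy. Reports on that conflict, so check with Tor and Atg5 knockdowns if you ever image them. Your images come from fat body and show distinct vesicles, so the standard analysis is appropriate.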